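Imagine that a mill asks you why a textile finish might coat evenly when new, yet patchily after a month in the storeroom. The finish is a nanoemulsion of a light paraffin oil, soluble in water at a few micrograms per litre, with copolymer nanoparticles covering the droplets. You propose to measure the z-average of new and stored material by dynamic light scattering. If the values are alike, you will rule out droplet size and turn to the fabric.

Those few micrograms per litre are what would catch a colloid chemist's eye. They allow oil to travel from small droplets to large ones, which we call Ostwald ripening. With dodecane and copolymer particles, a month of this leaves the z-average nearly where it began, while polydispersity about doubles. Our finish may well do likewise, and you would have dismissed a real suspect. Whatever makes the z-average overlook the growth, your next move is the same, since analytical centrifugation reveals it.

So run replicates of fresh and month-old finish on both instruments. Give the centrifuge software the oil's density, remembering that this omits the heavier shell and suits relative comparisons. Now lay the volume-weighted curves on top of one another. Has the peak moved? Is there a tail of big drops, or another peak? Has the standard deviation increased?

If the curves coincide within replicate scatter, go and examine the fabric. If the stored finish is broader or coarser, report that it changes in storage, and test next whether that change produces the patches.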